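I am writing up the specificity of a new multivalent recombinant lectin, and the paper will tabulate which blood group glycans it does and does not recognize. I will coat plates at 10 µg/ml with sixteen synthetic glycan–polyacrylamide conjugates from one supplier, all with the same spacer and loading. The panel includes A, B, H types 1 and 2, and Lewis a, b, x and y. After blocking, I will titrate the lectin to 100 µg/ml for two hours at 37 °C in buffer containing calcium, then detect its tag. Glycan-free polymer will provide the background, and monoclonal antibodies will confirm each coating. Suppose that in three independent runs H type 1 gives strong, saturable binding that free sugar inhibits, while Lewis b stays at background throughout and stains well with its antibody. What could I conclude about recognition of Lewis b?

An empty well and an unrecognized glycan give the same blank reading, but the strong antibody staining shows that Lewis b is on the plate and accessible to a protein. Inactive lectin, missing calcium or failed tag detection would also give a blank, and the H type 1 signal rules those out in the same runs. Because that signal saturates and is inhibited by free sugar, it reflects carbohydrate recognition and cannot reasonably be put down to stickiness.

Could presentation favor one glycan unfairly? It could, because matching the polymer, spacer and loading means that you have tried exactly one presentation. Different sugars may need different orientations or spacing to engage a multivalent lectin, and the antibody has its own requirements. Your table will be read as a statement about Lewis b itself, whereas the blank concerns one conjugate at 37 °C.

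The design cannot show whether that distinction matters for your lectin. It has been found experimentally that changing from polyacrylamide to albumin can uncover a missed ligand, and that cooling can reveal weak binding. How often the carrier matters, and why, is poorly established.

You can conclude that the lectin binds H type 1, but should mark Lewis b as unresolved and make no claim that its extra fucose blocks binding. Obtain Lewis b and the other apparent negatives on human serum albumin, coat both forms at 10 µg/ml, and repeat the titration at 4 °C as well as 37 °C, carrying over your positive, coating and carrier controls. If the forms disagree, report presentation-dependent binding. Reserve a negative entry for glycans that fail on both carriers at both temperatures.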